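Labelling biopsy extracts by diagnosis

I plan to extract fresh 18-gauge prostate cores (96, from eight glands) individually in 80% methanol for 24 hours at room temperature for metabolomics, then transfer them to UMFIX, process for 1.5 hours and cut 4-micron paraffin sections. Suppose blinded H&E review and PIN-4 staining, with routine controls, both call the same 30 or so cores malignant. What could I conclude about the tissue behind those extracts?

A cell in one of these cores first experiences the loss of its blood supply. While it waits, it spends ATP and accumulates lactate, so labile metabolites drift within minutes. Once it is immersed, methanol penetrates the roughly millimetre-wide core over minutes, disrupts membranes and precipitates proteins, largely ending metabolism. Small molecules diffuse out over the following hours, while nuclei, cytoskeleton and gland architecture stay behind. The wait can alter energy metabolites substantially, but it cannot change whether a gland is malignant.

The more relevant risk is that 24 hours in solvent could distort morphology or erase basal-cell antigens, making benign glands resemble cancer. However, 80% methanol is itself a coagulating fixative, and UMFIX is also methanol-based, so the cell experiences essentially continuous alcohol fixation. Some shrinkage is likely, but keratins, p63 and AMACR should remain in place. To mislead, processing would have to remove basal staining, produce convincing AMACR positivity and mimic infiltrative architecture in the same cores. That is unlikely, and benign glands with intact basal staining provide an internal check in identically treated tissue.

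Finally, every cell contributes to the extract, whereas a 4-micron section samples roughly one percent or less of the core. A small focus could escape sectioning. This matters little for a positive call, though it makes a negative one somewhat less certain, and examining several levels reduces the gap.

The concordant result would therefore support the conclusion that those 30 or so extracts came from cores containing carcinoma, and that the tissue remained diagnosable after extraction. They can reasonably be labelled cancer-containing, with the remainder labelled as having no carcinoma detected. Recording tumour fraction and grade for each core will help interpretation, since a positive extract also includes metabolites from stroma and any benign glands.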